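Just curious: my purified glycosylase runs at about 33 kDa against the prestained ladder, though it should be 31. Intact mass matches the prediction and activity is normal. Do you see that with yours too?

An apparent 33 kDa for a 31 kDa protein is entirely ordinary, for glycosylases as for other proteins. With the intact mass matching and normal activity, there is nothing to fix.

SDS-PAGE generally estimates size only to within about 5 to 10%, because migration also depends on charge and how much SDS a protein binds. Prestained ladders add their own error, since the dyes shift the markers by amounts that vary with the gel and buffer system.

An unstained ladder may give you a closer estimate, but I would trust the mass spectrum and just note that it runs at 33 kDa.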